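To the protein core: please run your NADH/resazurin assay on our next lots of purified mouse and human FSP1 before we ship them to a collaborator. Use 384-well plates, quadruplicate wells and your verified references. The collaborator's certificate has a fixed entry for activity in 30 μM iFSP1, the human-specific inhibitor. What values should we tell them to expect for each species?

Thanks for asking ahead. The certificate puts a compound characterised as selective in cells to work on isolated proteins, at one high dose. Under those conditions, selectivity may be just a gap between two inhibition curves, and a high dose can land past both midpoints. If your collaborator expects full mouse activity, they will send back a good lot.

Tell them that both enzymes should be substantially inhibited. In this assay the IC50 of iFSP1 is about 0.33 μM for human FSP1 and 13 μM for mouse, which predicts around 1% and 30% remaining. The mouse effect is unexplained, and does not make the compound useful in mouse cells.

For the fixed entry, we suggest provisional limits of at most 10% remaining for human and 15–50% for mouse. These are unvalidated, and that entry alone is weak evidence of species.

Please ask to add a second entry near 2 μM, the geometric mean of the IC50 values, where we would expect roughly 14% for human and 86% for mouse. We will first titrate our references across 0.01–100 μM, within solubility and at fixed substrate concentrations. We will set the final dose and limits from independent runs, and resolve any borderline lot by full titration or intact mass.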